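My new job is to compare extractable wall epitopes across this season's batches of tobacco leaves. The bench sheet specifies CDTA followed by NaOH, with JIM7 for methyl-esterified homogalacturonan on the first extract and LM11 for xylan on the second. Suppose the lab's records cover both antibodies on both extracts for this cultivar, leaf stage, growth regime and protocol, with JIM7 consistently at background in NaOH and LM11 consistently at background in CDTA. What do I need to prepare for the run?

The first thing I need to settle is whether each antibody can stay on one extract. That split fails when a target turns up in the extract nobody probes. Spikemoss can give most of its pectin signal in NaOH, including JIM5 signal, and eggplant leaves give substantial xyloglucan signal in CDTA. With unfamiliar material, I would therefore pilot everything on both.

Here the records already answer the question. Both omitted combinations are consistently negligible for my species, tissue and protocol. Also, my pectin target is the methyl-esterified form, and an alkali extract cannot report native esters. Doubling the probing would spend antibody on background, so my preparation is the ordinary one.

1. I will prepare alcohol-insoluble residue from replicate leaves of the specified stage and weigh out equal portions, so that batches are compared on the same basis.

2. I will extract with CDTA, spin, collect the supernatant and extract the pellet with NaOH. I will keep the sheet's concentrations, volumes and times, because the records apply to those conditions.

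3. I will print each extract as a dilution series, with solvent blanks and a shared reference sample on every membrane.

4. I will block the membranes, then probe CDTA prints with JIM7 and NaOH prints with LM11. A print without primary antibody will show any background from the detection reagents.

5. After washing, adding secondary antibody and developing, I will subtract background and compare unsaturated spots per equal starting mass, separately for each antibody.

6. I will describe the results as extractable epitope signals. A weak spot would not show that the polymer is missing from the wall.

Nothing in this job changes the material, the antibodies or the extraction. I will order enough of each antibody for one extract and follow the bench sheet as written.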